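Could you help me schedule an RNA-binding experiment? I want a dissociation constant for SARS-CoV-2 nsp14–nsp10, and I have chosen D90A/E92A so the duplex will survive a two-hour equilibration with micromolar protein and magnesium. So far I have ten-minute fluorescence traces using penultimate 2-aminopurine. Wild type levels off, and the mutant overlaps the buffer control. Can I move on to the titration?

First establish that the RNA survives, because ten minutes could conceal a lag. This mutant may cleave slowly with nsp10, as a related coronavirus mutant can, although other labs find nothing by FRET or gels with abundant enzyme. The disagreement is unexplained.

Record two hours at your highest protein concentration against enzyme-free RNA. Test separately purified mutant and nsp10 individually, then combined, at matched concentrations. Comparable activity from either alone suggests contaminating RNase. Activity requiring both supports intrinsic cleavage, though wild-type carryover remains possible. Confirm intact RNA on a gel before fitting affinity.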